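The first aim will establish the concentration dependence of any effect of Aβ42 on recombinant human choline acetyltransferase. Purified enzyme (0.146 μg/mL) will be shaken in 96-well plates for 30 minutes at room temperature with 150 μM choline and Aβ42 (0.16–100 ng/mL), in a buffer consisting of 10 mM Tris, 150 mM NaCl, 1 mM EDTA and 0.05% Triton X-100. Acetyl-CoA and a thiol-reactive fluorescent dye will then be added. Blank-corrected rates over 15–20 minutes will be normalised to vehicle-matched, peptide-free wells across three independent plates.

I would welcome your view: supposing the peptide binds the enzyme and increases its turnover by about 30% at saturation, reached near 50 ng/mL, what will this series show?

The enzyme enters the well at roughly 2 nM, and the peptide at about 0.035 to 22 nM. During 30 minutes of shaking, either could be lost to the plastic or the air–water interface. If the peptide merely spared the enzyme from that loss, a carrier effect could resemble activation. However, 0.05% Triton X-100 is about 500 μg/mL, some 5,000 times the highest peptide concentration by mass, and already covers those surfaces in every well. The peptide adds less protein than the enzyme itself, so it is very unlikely to provide protection approaching 30%. The detergent also limits peptide adsorption, and substantial aggregation is unlikely at these concentrations over this period.

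The peptide next partitions between the free and enzyme-bound states. At 50 ng/mL it is about 11 nM, a roughly fivefold excess, so near-saturation is feasible with tight binding. At the lowest dose, one-to-one binding could occupy only about 2% of the enzyme, raising the rate by roughly 0.5%. Half-occupancy requires at least about 1 nM peptide, or 4.5 ng/mL. Binding therefore depletes the free peptide, which makes the midpoint an apparent EC50 rather than a dissociation constant, but leaves the plateau intact.

Finally, turnover releases coenzyme A, whose thiol reacts with the dye. Aβ42 has no cysteine to compete for that dye, and the buffer contains no reducing agent. Provided that rates come from the linear part of each trace, the fluorescence slope follows turnover, and normalisation preserves the proportional increase.

The series should show a rising, saturating curve. Rates will be indistinguishable from vehicle below roughly 1 ng/mL, climb through the range of several to a few tens of ng/mL, and level off at about 130% of control at 50–100 ng/mL. The planned range captures the baseline, the rise and the start of the plateau.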